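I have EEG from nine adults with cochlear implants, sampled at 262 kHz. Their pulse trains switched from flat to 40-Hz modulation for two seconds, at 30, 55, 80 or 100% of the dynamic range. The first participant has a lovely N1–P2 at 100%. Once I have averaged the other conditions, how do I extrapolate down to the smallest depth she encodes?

Don't extrapolate. N1–P2 usually drops out below full depth despite continued encoding, leaving an inflated or undefined estimate. Use the steady-state response in those two modulated seconds.

Interpolate over pulse artifacts in the unfiltered opposite-mastoid-to-Cz channel. Because residue can mimic a response, add full-depth recordings at 34, 37, 40 and 43 Hz. The slope of unwrapped phase lag, in degrees per hertz, divided by 360 should be 0.030–0.050 seconds; near zero indicates artifact. If she passes, apply Hotelling's T² to each depth's 40-Hz Fourier coefficients. Her encoding threshold is at most the shallowest significant depth.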